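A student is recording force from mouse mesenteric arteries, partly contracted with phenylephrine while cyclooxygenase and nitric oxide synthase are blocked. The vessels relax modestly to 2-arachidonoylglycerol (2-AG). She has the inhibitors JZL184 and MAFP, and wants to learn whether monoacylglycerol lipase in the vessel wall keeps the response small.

A force trace registers every loss of tone alike, whether 2-AG or the inhibitor caused it.

**1. How should she choose her inhibitor concentrations?**

She should begin with 300 nM JZL184 or 30 nM MAFP, given 40 minutes before 2-AG. Covalent inhibition accumulates, so little drug is needed. The 1–10 µM familiar from homogenates may itself relax arteries, imitating potentiation or leaving too little contraction to measure. More phenylephrine would not remove that confound.

These starting values come from rats, where the threshold is poorly documented. She must first compare inhibitor alone with vehicle in contracted mouse segments for a whole curve's duration, reducing the concentration if the drug lowers tone.

**2. How should she measure enhancement?**

She adds 2-AG cumulatively from 1 nM to 10 µM. Percentage relaxation is 100 × (contracted tension − current tension)/(contracted tension − baseline tension). She compares inhibitor with vehicle by pEC50 if the curves plateau, and by area under the curve otherwise.

If enhancement is missing, longer incubation or an enzyme check comes before a higher dose. For that check, she incubates arterial homogenate with 1 µM deuterated 2-AG for 20 minutes and measures the remaining 2-AG plus 1-AG by mass spectrometry. Effective inhibition should preserve substrate that otherwise largely disappears.

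**3. What would make a positive result convincing?**

Both inhibitors should work, since MAFP also blocks other hydrolases, and neither should enhance relaxation to anandamide. She should also apply 3 µM capsazepine, or 10 µM capsaicin for 30 minutes followed by washout. Either should nearly eliminate the response if it depends on sensory nerve TRPV1, as it does in rats. Relaxation that survives capsaicin could come from the hydrolysis product arachidonic acid, which relaxes rat mesenteric arteries above 1 µM.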